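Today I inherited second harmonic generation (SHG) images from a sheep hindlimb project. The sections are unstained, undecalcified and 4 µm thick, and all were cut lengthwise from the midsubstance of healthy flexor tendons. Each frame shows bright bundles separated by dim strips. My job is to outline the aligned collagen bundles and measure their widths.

Can I trust the bright areas here? At forming lamellar bone surfaces, fibril-poor deep osteoid can outshine mature bone, perhaps because mineral attenuates SHG, and identifying the regions takes a mineral map of the same section. But healthy tendon midsubstance has neither mineral nor osteoid, so that reversal does not apply and a mineral map would add nothing.

I will read the bright bundles as aligned fibrillar collagen, as usual. After checking that acquisition settings match, I will subtract background, apply one threshold and measure widths perpendicular to each bundle's axis.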